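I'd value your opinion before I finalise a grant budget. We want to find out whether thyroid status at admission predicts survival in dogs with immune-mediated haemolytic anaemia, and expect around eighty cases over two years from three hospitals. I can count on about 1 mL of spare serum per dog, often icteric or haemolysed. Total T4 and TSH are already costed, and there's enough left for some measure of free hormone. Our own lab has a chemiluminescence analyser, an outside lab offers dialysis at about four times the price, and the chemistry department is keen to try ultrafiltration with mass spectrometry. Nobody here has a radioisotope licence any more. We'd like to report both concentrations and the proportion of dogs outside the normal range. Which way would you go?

I'd budget for outside equilibrium dialysis, which has established canine reference intervals and needs no licence at your end. Chemiluminescence is a reasonable cheaper option, but the two aren't interchangeable, and both can read low in severe illness. Ultrafiltration would need validation and its own interval, making it better as a separately funded substudy.

Get the lab's minimum volume and haemolysis and bilirubin limits in writing, since 1 mL must cover three assays. Sample before steroids, heparin or transfusion where possible, record prior treatment, and ship aliquots frozen at -80°C in batches to one lab. Among sick dogs with low total T4, the proportion with low dialysis results can differ greatly between labs. The evidence is mixed, so ask for yours' figures in such dogs.

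If money is short, run chemiluminescence throughout and dialyse a random subset to check agreement. With perhaps twenty to thirty deaths, prespecify one hormone as a continuous predictor, adjust for a severity score, and keep the proportions outside the interval descriptive.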